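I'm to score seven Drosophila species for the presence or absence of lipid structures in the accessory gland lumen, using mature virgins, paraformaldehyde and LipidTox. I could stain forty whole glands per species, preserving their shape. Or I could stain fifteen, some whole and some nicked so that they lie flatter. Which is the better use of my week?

With whole glands, everything depends on passage through a layer I haven't tested. Whatever such a layer stops will seem not to exist. Lipid transfer between cultured cells can likewise go undetected across a fine-pored insert, possibly because the carriers are too big to pass.

My layer is the epithelium, which can block dye in one species though its relatives stain well. Forty dark lumens could be one error made forty times.

I'll take the fifteen, nicking before staining, checking that secretion remains, and imaging beside the cut. Negatives from whole glands alone stay unknown. To call a species absent, I'll need opened glands that are dark with LipidTox and with LysoTracker Deep Red, plus no matching structures under differential interference contrast.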